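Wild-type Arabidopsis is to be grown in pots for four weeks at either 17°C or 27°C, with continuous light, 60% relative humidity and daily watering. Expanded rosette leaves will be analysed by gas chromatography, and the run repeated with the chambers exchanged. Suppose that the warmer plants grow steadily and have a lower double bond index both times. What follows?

A quirk of one chamber is the obvious objection, and exchanging the chambers answers it.

A subtler question arises whenever air is warmed at constant relative humidity, since evaporation rises too. To spoil an experiment, that demand probably has to exceed what roots can supply. In Arabidopsis kept for weeks above about 32°C, growth fails in ordinary air, and at least 80% humidity is needed before a heat limit can be judged.

The warm treatment here is only 27°C. Its vapor pressure deficit, about 1.4 kPa, is routine for this plant and far short of the 2.4 kPa reached at 36°C. The result can therefore be read as normal acclimation, with warmer growth giving less unsaturated leaf lipids. Keep the 60% setting and daily watering, and report both.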